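A Gompertz fit is supposed to divide a lifespan gain into lower starting mortality and slower aging. The division can be highly significant yet change in a new cohort, even when the gain repeats, probably because the parameters compensate for one another as animal care shifts death times.

Molecular dating turns sequence differences into ages. With a single distant fossil for calibration, a different alignment can push an age well beyond its bootstrap interval, because every replicate was drawn from the original alignment.

Each analysis tests itself without revisiting a major source of its uncertainty.

**Exercise**

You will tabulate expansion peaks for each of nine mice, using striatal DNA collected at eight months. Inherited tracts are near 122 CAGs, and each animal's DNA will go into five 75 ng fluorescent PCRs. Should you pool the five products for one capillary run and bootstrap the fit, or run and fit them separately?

**Solution**

Pooling leaves one dataset to be split into components, and resampling one dataset cannot show whether an independent start would give the same split. The pooled trace is the lone cohort or alignment, and its Gaussians are the fitted parameters. Mixing does average out some noise, but a large bump from one tube could look just like a modest peak present in all five, and be accepted with a narrow interval.

Run them separately. Local peaks in long CAG tracts vary in location and height across PCRs despite inputs near 10,000 genomes, possibly because only a small fraction amplifies. Normalize each trace to total area and match the fitted components. For every mouse, tabulate each peak's mean position and height, their standard deviations, and how many of the five reactions support it.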